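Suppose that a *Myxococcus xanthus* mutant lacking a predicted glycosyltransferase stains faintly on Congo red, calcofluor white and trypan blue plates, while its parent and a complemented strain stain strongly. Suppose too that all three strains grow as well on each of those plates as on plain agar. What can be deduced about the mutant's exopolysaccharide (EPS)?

Roughly, a spot's signal equals the number of cells multiplied by the dye-binding material per cell. A faint signal can come from a fall in either term, so inferring EPS requires comparable growth.

That requirement fails for ΔmrtX, which 20–30 µg/mL Congo red inhibits more than its parent. Here, however, no dye changes growth, so inhibition cannot explain the faintness, and rescue cannot merely reflect regained dye resistance. Three stains point to less dye-binding material, and complementation ties that to the gene. Report reduced EPS.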